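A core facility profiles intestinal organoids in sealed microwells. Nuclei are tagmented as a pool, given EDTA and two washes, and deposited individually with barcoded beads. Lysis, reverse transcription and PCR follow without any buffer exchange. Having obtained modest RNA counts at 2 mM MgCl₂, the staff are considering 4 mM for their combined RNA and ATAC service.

**1. Why is checking RNA alone insufficient?**

Like droplets, sealed wells confine leftover Tn5 and adapters with released DNA. This probably explains why extra magnesium boosts RNA yet reduces the share of ATAC reads in peaks.

**2. What should each well contain before sealing?**

Alongside 4 mM MgCl₂, it needs final concentrations of 1 µM non-amplifiable decoy duplex to bind Tn5 and 0.5 µM 3′-blocked oligonucleotide to pair with adapters.

**3. What would demonstrate success?**

Transfer to microwells needs verifying with depth-matched, additive-free controls. The share in peaks should approach that at 2 mM, while RNA yield equals that at 4 mM.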